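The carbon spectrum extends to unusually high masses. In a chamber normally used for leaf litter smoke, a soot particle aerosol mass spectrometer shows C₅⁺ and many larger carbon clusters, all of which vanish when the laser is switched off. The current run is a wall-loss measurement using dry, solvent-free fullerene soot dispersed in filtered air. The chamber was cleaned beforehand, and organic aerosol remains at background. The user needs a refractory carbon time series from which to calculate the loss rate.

Most people would first add up all the carbon clusters, and that is the right choice for this run.

The same symptom needs different handling when the chamber holds smoldering biomass smoke. Its organics appear to char in the laser, so that clusters from C₅⁺ upward can account for roughly 90% of the apparent black carbon. The remedy then is to count C₁⁺–C₄⁺ alone. Disappearance with the laser off cannot distinguish the two cases, since real soot also needs the laser to vaporize.

What settles the matter is the sample. There is no smoke coating to char, and fullerene soot gives large clusters of its own. Stopping at C₄⁺ would discard real signal.

Fit the whole cluster series, extending the mass range to cover the fullerene ions. Sum the background-corrected signals in nitrate-equivalent mass, and divide by the product of collection efficiency and relative ionization efficiency, calibrated for this material with the same ions. Plot the natural logarithm of concentration against time. The magnitude of the slope, minus the dilution rate, is the wall-loss rate.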